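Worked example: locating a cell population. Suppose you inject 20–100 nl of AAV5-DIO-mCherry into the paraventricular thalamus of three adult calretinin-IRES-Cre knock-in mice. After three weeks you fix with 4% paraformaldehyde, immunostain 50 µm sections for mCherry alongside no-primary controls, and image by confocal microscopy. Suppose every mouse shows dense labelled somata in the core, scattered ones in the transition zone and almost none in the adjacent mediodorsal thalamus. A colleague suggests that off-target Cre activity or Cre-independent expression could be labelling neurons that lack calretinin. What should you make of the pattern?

I start with what Cre-dependent labelling relies on: Cre must track the gene of interest, the vector must stay silent without Cre, and the virus must reach and transduce the cells being compared. The method works best in adult neurons with steady, strong expression of the driver gene, and calretinin neurons of the paraventricular thalamus fit that description well.

Could Cre be in the wrong cells? An IRES knock-in makes Cre from the endogenous calretinin transcript, avoiding the position effects of random transgenes. Transient developmental expression could mislead me in a cross with a reporter mouse, but a virus delivered to adults only meets Cre present during those three weeks. A few weakly expressing cells may be labelled fully, since recombination is all or none, but that would hardly create a dense core.

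Could the vector leak? DIO preparations can contain a few already recombined genomes, and immunostaining amplifies faint expression, which my no-primary controls would not reveal. Still, leak typically gives sparse or dim cells near the injection. To change my reading it would have to account for much of the dense labelling in all three mice, which is unlikely at these volumes with an ordinary titre.

I also wonder whether a small injection simply missed the mediodorsal thalamus. Limited spread could sharpen the gradient, so I would not treat every unlabelled cell as calretinin-negative. However, calretinin is known to be abundant in the paraventricular nucleus and scarce in the mediodorsal nucleus, so a drop at that anatomical border is what I expect even with full coverage.

I would take the pattern as showing calretinin-expressing neurons concentrated in the paraventricular core, thinning through the transition zone and largely absent from the adjacent mediodorsal thalamus. A calretinin co-stain would put a number on specificity, but the colleague's suggestion is unlikely to alter the map.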